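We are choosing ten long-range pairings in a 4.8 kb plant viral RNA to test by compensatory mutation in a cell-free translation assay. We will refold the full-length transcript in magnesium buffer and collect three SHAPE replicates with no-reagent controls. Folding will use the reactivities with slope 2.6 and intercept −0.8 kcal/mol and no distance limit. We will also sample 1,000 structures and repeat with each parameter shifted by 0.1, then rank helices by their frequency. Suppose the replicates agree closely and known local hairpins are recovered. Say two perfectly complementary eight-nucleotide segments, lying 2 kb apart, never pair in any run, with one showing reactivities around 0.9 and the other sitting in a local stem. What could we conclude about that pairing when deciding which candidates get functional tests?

Close replicates make noise an unlikely explanation for that 0.9, and your no-reagent controls account for signal arising without modification. Recovering the known hairpins also argues against gross misfolding. So you have good evidence that the first segment is flexible in most molecules in your tube, and that this pairing is not the dominant structure there.

But how many molecules could be paired without your noticing? Reactivity is an average over the population. If the segment reads 1.0 when free and 0.1 when paired, then pairing in a tenth of the molecules gives 0.91. Its partner is no more informative, since it would be protected both in the local stem and in the long-range helix. A viral RNA can use just such a minority state as a switch, with a local stem opening briefly or being unwound by a ribosome. Your refolded transcript also lacks the ribosomes and proteins present in the translation assay.

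The sampling seems to exclude even a rare state, but it inherits the averaging. Your parameters turn a reactivity of 0.9 into a penalty of 2.6 times ln(1.9), minus 0.8, or about 0.87 kcal/mol. Applied along eight nucleotides, that adds many kilocalories against the helix in every sampled structure, and only about four are needed to make it a thousandfold rarer. Shifting either parameter by 0.1 leaves most of that penalty standing. A real pairing present a tenth of the time could therefore score zero in every run, and your ranking would discard it.

None of this shows that the pair exists. A 4.8 kb sequence should contain well over a hundred perfect eight-nucleotide matches by chance, so complementarity alone earns little, and you need evidence independent of the probing.

I would record this pairing as not predominant in refolded RNA, with its function unresolved. Fill about seven places from your ranking, and reserve three for pairings conserved in related viruses, especially through compensatory substitutions, whatever their sampling frequency. If this one has that support, test it.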